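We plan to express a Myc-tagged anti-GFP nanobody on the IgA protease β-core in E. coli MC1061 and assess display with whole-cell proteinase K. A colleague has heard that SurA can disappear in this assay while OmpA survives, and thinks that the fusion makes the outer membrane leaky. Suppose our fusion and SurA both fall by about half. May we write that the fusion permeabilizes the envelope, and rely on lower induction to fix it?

No. In MC1061 carrying nanobody-autotransporter fusions, proteinase K can remove nearly half of SurA while barely touching OmpA. Envelope damage by the fusion is a plausible cause, but handling or digestion could also let the enzyme in.

1. Split each induced culture into mock-treated and digested portions, stop with PMSF, and blot the fusion, OmpA and SurA. The background must come from the cells you are judging.
2. Compare the fractions lost. Only fusion loss clearly greater than SurA loss supports display, so two losses of about half do not qualify.
3. Stain unpermeabilized cells with anti-Myc, because any display claim needs independent confirmation. A negative result leaves the location open, since the tag could be hidden.
4. Digest uninduced cells alongside. Similar SurA loss there would argue against blaming the induced fusion.
5. Try weaker induction or gentler digestion first, and measure SurA again, because neither is a proven cure.

Leave the permeabilization claim out. For the result you describe, write that the fusion and SurA were digested to similar extents and that digestion did not demonstrate display.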